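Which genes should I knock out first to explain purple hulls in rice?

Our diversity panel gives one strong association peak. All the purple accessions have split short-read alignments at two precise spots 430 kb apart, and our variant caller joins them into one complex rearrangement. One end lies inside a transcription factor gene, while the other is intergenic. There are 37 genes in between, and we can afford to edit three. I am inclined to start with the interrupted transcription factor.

Your shortlist depends on whether that gene really is interrupted. Suppose purple accessions carry an additional segment at the intergenic spot. Its reads could be forced onto a brief repeat match within the transcription factor, splitting at an identical base in every purple line. The caller would report a huge event, and you would spend a season editing a gene chosen by an alignment error.

Before ordering constructs, check the whole peak for other clusters. Span each one with long-range PCR in homozygous purple and nonpurple lines, priming in well-mapped flanks and leaving time for unexpectedly long products. Long-read sequencing of these will reveal which sites differ.

Make a consensus of the new allele, correct it with short reads, and patch it into your reference, adjusting the joins until purple reads cross unclipped. Remap the panel. If a single patch also clears the distant cluster, there is no remaining case for a 430 kb event.

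Finally, test whether the variant's genotype absorbs the association, and prioritise genes at or near its verified position.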